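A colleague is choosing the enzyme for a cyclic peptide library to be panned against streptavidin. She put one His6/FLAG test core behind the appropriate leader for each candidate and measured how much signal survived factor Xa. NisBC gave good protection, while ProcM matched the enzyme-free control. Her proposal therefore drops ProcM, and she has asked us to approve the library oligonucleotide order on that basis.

Hold the order, because these data cannot yet rank the enzymes. An identical core looks like a fair test, but its tags are part of the substrate. ProcM can reject a core carrying highly charged FLAG and cyclize it once the more neutral HA takes its place. She should test both tags with both enzymes, comparing 100 × digested / mock-digested signal against enzyme-free controls. Rescue is not assured, since the evidence covers few designs. She should then choose the enzyme and tag together, and keep that pairing in the library.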